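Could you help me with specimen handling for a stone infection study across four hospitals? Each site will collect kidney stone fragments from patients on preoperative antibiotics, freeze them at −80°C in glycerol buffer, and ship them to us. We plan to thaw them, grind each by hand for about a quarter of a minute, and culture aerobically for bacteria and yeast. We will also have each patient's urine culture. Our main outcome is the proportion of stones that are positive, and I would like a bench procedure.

A stone culture counts only the organisms that get from the solid into the drop you plate and then grow. The result therefore depends on how you break the stone. For specimens like yours, a short hand grind misses around a quarter of those that are positive after bead beating, with Gram-negative bacteria, Gram-positive bacteria and yeast all affected. The reverse seldom happens, although beating can overlook one species in a mixture.

My bet is that some misses are simply counts hovering at the detection limit. That can't cover them all, as grinding can draw a blank on a heavily colonized stone. I have a hunch that the beads free trapped organisms, but differences between fragments, such as mass, could also account for part of the gap.

Here is how I would run it. The second step matters most, and the plating scheme is just one workable choice.

1. Put each thawed fragment in a metal-bead tube with 1 mL of sterile 30% glycerol in phosphate-buffered saline. Start a buffer-only blank and carry it through everything.
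2. Beat once for 15 seconds. The nominal speed is 8,000 rpm on a Bead Ruptor 24, but confirm the setting and unit, because that machine is normally set in m/s.
3. Chill on ice for 10 minutes, then pulse spin.
4. Plate 10 µL of supernatant each on 5% blood agar and MacConkey agar.
5. Incubate at 37°C in 5% carbon dioxide for 48–72 hours.
6. Read the blank first, and trace the contamination if it grows.
7. Identify all growth, however sparse. Multiply colonies by 100 to get colony-forming units per mL of supernatant.
8. Compare with the urine culture. Agreement supports an isolate, but disagreement does not prove it a contaminant.

Write the single beating cycle into the protocol for stones from all four hospitals.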